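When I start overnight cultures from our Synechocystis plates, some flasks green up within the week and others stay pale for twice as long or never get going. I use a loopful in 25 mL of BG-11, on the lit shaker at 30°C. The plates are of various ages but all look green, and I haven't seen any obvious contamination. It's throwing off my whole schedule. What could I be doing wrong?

My best bet is the varying age of your plates. Synechocystis can stay green long after viability has dropped, so similar loopfuls can contain very different numbers of growing cells. Restreak every two to three weeks and inoculate from growth one to two weeks old.

A thin inoculum in bright light is the next suspect, because dilute cells can't shade each other and bleach easily. Suspend a generous loopful in 5 to 10 mL of BG-11 and keep it at about 20 to 30 µmol photons per square metre per second, or under a layer of paper, for the first few days. Once it's green, dilute to an OD730 of 0.1 and grow at around 50.

To distinguish these, start flasks from a young and an old plate at the same OD, each shaded and unshaded. If failures follow neither age nor light, suspect detergent residue or the medium, and try thoroughly rinsed flasks with fresh BG-11 buffered to pH 8 with 10 mM HEPES. If fresh restreaks also struggle, return to the frozen stock.

For scheduling, allow four to seven days from a plate, since even healthy cells won't green up overnight. Keeping a liquid starter, diluted weekly and renewed monthly from a plate, makes timing much more predictable.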